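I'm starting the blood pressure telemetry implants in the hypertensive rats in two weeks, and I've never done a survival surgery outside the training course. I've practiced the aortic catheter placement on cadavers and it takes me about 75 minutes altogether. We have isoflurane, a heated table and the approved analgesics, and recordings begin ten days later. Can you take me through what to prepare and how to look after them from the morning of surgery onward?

Arrange for an experienced surgeon to supervise your first cases, ideally after a non-recovery practice, since cadavers don't teach bleeding control. Book two rats a day at most, and agree doses and humane endpoints with your vet.

1. Beforehand, check transmitter batteries and zero offsets, sterilize instruments, and get catheter gel, tissue adhesive and patches. Introduce the recovery food.
2. That morning, weigh the rat, without fasting it, and give analgesia about 30 minutes before incision. Soak the transmitter in sterile saline and prewarm a recovery chamber to 30 to 32°C.
3. Induce with 3 to 4% isoflurane and maintain at about 1.5 to 2.5%, checking breathing and toe pinch. Lubricate the eyes, clip, disinfect and drape. Hold rectal temperature near 37°C.
4. Keep the intestines under warm, moist gauze. Aim for under three minutes of aortic occlusion to protect the hindlimbs, and never squeeze the catheter tip. Dry the site before gluing, and release slowly, as hypertensive vessels leak readily.
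5. Confirm a pulsatile signal and pink hind feet, anchor the transmitter, and close in two layers. Give 10 mL/kg of warm saline subcutaneously.
6. Move the rat to the chamber and watch it until it walks. Rats can keep cooling after waking, so check temperature every 15 to 30 minutes, usually for one to two hours, and again 30 minutes after removing heat. Then leave half the cage warmed overnight, with wet food on the floor.
7. Continue analgesia for at least 48 to 72 hours. Check twice daily for three days, then daily, recording weight, pain, feces, wound and gait. Call the vet immediately for cold or weak hindlimbs, a swollen abdomen, an open wound, persistent pain or weight loss approaching 15%.
8. Around day seven, check the waveform and remove any clips once healed. Start recording on day ten if weight and daily rhythms have recovered, and otherwise wait a few more days.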